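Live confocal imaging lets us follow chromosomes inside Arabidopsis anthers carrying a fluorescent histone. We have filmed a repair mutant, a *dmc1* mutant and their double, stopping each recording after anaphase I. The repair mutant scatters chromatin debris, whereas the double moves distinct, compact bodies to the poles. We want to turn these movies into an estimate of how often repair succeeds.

A fragment becomes visible only when it moves away from its chromosome. Cohesion probably tethers broken pieces to the sister, and centromeric cohesion persists until anaphase II. Therefore, clean-looking first divisions equal undamaged cells plus cells with concealed damage, which overestimates repair.

To expose the second term, film through anaphase II. For each plant, divide cells with fragments at that stage by cells scored. Infer restored repair only if breaks form and this fraction approaches that of *dmc1*, then check that seed set does too. Tethering is unproven, so measure the gap between divisions yourself.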